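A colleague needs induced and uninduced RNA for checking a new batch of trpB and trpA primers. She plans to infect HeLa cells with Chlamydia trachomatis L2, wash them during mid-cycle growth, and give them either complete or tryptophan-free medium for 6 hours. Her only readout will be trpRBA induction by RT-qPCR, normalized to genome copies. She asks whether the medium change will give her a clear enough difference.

It will. Six hours without tryptophan raises trpRBA expression about a hundredfold in this serovar, which is ample for checking primers.

The time to question this treatment is when someone wants to detect transcript polarity. Withdrawal alone does not lower the 3′:5′ ratio of ytgCR, even though indolmycin and interferon-gamma do, so a flat ratio would need retesting with indolmycin in the medium. Her readout, however, is trpRBA induction itself, and the medium produces that response unaided. She is drawing no conclusion about the loss of downstream RNA, so a drug arm would add work without helping her decide anything.

The ordinary precautions are enough. She should wash away the old medium thoroughly, use dialyzed serum if serum is included, and harvest both groups together. She should also treat the RNA with DNase, run controls without reverse transcriptase, and check each primer pair on a dilution series. She can go ahead with the two media as planned.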